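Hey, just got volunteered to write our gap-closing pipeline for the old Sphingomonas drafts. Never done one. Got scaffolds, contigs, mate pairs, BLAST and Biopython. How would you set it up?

I'd wrap an existing closer, such as GapFiller or SOAPdenovo's GapCloser, and use Biopython for bookkeeping.

Trim the mate pairs (NxTrim for Nextera), map with BWA-MEM, and check insert size and orientation, since these libraries often contain ordinary paired-end contamination. Break unsupported joins, then record every run of Ns.

BLAST 500 to 1,000 bases from each flank against your contigs. Some assemblers, including Newbler, leave overlaps, so count those once. Fill where the flanks overlap or have one unambiguous bridge, above about 95% identity over the aligned part, with sensible orientation and spacing. Let high-depth repeat contigs be reused and have unaligned tips, since a tip can belong to just one copy's locus. Inspect those joins, trim the disagreeing tip and keep the unique flank. Run the closer on the rest, remap to check coverage and pair distances, and log every change.

Test first by masking known sequence in one draft. Leave ambiguous rRNA and insertion sequence gaps as Ns. If you need finished genomes and still have the strains, 50x Nanopore will probably be quicker.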